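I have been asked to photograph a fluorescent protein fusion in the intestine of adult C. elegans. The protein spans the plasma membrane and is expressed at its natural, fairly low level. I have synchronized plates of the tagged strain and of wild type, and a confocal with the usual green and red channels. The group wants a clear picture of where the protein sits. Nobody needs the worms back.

My instinct is to image live, but autofluorescent gut granules would swamp this signal. I will give rinsed, unanesthetized worms 95°C water for seconds to a minute, then cool them. Surprisingly, that nearly erases the granules' glow at 488 and 561 nm and generally spares membrane-anchored tags. I would not use it for soluble, peripheral membrane, nuclear interior or mitochondrial proteins, or for lumen shape, all of which suffer. The evidence is slim, so I will check brightness and position against living siblings at matched settings, with wild type treated both ways.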